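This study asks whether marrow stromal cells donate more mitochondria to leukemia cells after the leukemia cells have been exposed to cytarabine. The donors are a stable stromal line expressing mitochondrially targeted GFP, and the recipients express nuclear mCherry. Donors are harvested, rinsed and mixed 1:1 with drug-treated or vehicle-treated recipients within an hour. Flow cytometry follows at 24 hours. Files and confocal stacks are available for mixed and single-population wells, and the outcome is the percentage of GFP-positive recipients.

All runs are eligible for the standard analysis. Mixing within an hour would be a concern with freshly MitoTracker-stained donors, which release dye into recipients and need about 24 hours in dye-free medium beforehand. Here the label is an expressed mitochondrial protein, so that source of false signal is absent. No rest period or leakage correction is required.

1. We will exclude debris and dead cells, then select single cells by pulse height, area and width, because a donor stuck to a recipient would register as double positive.
2. We will apply compensation from the single-population wells and identify recipients by mCherry and scatter. Donor-only wells will confirm that stromal cells fall outside this gate.
3. We will set the GFP threshold using recipients cultured alone under the matching treatment, since drug exposure can alter autofluorescence. The gating rule will be fixed before the mixed wells are examined.
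4. For each well, we will divide the number of GFP-positive recipients by the total number of live single recipients and multiply by 100. Net transfer is this percentage minus the percentage in the matching recipient-only control.
5. We will average replicate wells within each run and treat independent runs as the units of analysis. The effect is net transfer with cytarabine minus net transfer with vehicle, paired by run.
6. We will report the mean paired difference with its 95% confidence interval and show every run. Viability and the final ratio of donors to recipients will accompany it, since unequal survival could affect the comparison.
7. An observer unaware of treatment will inspect the confocal stacks to confirm that green structures lie inside recipients and are not merely attached to their surface.

We will conclude that treatment increases transfer if the interval lies above zero and the images support internal localization.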